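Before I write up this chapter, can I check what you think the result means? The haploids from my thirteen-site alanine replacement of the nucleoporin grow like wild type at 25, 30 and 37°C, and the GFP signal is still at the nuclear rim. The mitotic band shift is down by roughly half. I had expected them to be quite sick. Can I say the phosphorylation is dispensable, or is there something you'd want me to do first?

Not yet, because half the shift remains and the residual phosphorylation could be enough for function. I'd do these first:

1. Sequence the whole gene in the haploids you tested, if you haven't. Integration can leave some sites wild type, explaining both the healthy growth and the partial shift. This can happen even in a heterozygous deletion diploid with correct junction PCRs, possibly by repair from the intact homologue. Treat any reverted sites as untested and rebuild. If they keep reverting, cover the deletion with the full allele and its promoter on a CEN plasmid, resequence, and compare with wild type on the same vector.
2. Treat mutant mitotic extract with lambda phosphatase, with and without inhibitors, alongside equally arrested wild type. If the remaining shift collapses in a verified mutant, other sites are being phosphorylated, and mass spectrometry could locate them.

With all thirteen confirmed, you can write that "phosphorylation at these thirteen sites is not required for growth at 25 to 37°C or for nuclear rim localisation." That's a sound thesis result. Transport assays or crosses to other nucleoporin mutants are only needed if you want a broader claim.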